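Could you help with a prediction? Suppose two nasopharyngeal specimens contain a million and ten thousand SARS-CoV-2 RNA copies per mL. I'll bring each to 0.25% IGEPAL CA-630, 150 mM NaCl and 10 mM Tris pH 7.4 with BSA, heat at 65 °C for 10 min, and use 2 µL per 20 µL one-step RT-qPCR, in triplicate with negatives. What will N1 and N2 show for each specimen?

Let's track the copies from the specimen to the well. Assuming your lysis concentrate adds about a tenth of the final volume, 2 µL contains 1.8 µL of specimen. That is about 1,800 copies from the stronger sample and 18 from the weaker. There is no extraction to lose RNA in, but no concentration step either, so nearly all of it stays in the lysate tube.

The detergent opens the envelope, and heating helps to free the RNA. Heat could also break it, but ten minutes at 65 °C near neutral pH causes little chemical cleavage. N1 and N2 each need only about 70 intact bases, so even a genome cut into kilobase pieces would retain over 90% of its targets. Heat fragmentation shouldn't matter.

Specimen RNases are a more credible route of loss, because lysis exposes the RNA and 65 °C doesn't reliably destroy them. Losing half would cost one cycle and leave both samples detectable. Losing 90% would leave the weaker one with about two copies per well and cause dropouts. That is possible in an RNase-rich specimen or a lysate left standing, but with short targets and prompt handling I'd expect a smaller loss. Chill the lysates and run them straight away.

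The surviving RNA then enters a reaction containing only 0.025% IGEPAL and 15 mM added NaCl, which should inhibit very little.

I expect both specimens to be positive for N1 and N2, with blank negatives. As rough, instrument-dependent estimates, the million-copy specimen should read Ct 27–30 and the ten-thousand-copy specimen Ct 34–37, about 6.6 to 7 cycles apart. N1 and N2 should agree within a cycle or two. The stronger triplicates should be tight, while the weaker will scatter more and may occasionally miss a well.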